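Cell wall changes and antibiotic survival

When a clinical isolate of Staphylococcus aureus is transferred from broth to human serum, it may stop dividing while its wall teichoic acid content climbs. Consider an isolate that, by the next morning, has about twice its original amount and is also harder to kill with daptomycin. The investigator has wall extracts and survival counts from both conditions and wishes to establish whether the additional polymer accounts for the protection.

Most investigators would add targocil far above its broth MIC. In serum, however, this export inhibitor can leave D-alanylated polymer elevated even at 128 µg/ml, making unchanged survival uninformative. Compare it with separate cultures containing tarocin A1 (64 µg/ml) or tunicamycin (128 µg/ml), which inhibit the initial enzyme, TarO, and can prevent accumulation. Because evidence beyond one strain background is lacking, check each isolate. Verify viability, then measure polymer (native gel, alcian blue) and D-alanine (enzymatically) from equal cell numbers. Interpret survival only where both give (inhibitor − broth)/(serum − broth) near zero.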